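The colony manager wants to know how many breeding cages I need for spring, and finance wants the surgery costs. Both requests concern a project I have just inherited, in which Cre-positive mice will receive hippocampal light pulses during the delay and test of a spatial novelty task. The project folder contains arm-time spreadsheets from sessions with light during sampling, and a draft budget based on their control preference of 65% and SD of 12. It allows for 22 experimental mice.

Every cage and surgery in this budget depends on controls keeping a 15-point margin over chance. Those spreadsheets cannot promise that. Moving the light into the delay and test can flatten preference in fluorophore-only animals too, perhaps through visual distraction. This is not firmly established, but 50–55% is the safer planning range.

I can see the stakes using n ≈ 16 × SD²/[f × (control mean − 50)]², for 80% power at two-sided 5%. Even if the fraction abolished, f, is 1, controls at 55% turn 11 mice per group into 93. That means 186 surgeries. With controls at 50%, the entire cohort would be wasted.

I will therefore request funds in two stages. The first covers tethered, opsin-free pilot groups given no light, sampling light, or the intended schedule, with covered implants and prior flash habituation outside the maze. The second releases breeding only if the intended schedule leaves a clear preference, and its mean and SD will set the cage count. Failing that, the money should go toward a different retrieval task.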